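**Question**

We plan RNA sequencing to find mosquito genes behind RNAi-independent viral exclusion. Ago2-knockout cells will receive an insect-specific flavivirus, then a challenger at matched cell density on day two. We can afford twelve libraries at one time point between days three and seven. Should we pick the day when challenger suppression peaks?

**Best answer**

Choosing the largest effect during a continuing exposure can mean choosing the greatest injury, because disabled cells stop doing whatever you measure. Muscle researchers meet this when more barium chloride, intended to activate stem cells, kills more of them and slows the rest.

Without RNA interference, your normally harmless first virus can become severely cytopathic. Peak suppression would then probably mark dying cultures, and your candidates would be stress genes.

First follow knockout and wild-type cells with that virus alone through day seven, using microscopy and MTT relative to each line's mock. Matched densities and normal challenge-only titres won't reveal the damage. Until suppression appears with comparable viability, you haven't shown that Ago2-independent exclusion exists here. Sequence on a day that meets that condition, or spend the libraries on wild-type cells.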